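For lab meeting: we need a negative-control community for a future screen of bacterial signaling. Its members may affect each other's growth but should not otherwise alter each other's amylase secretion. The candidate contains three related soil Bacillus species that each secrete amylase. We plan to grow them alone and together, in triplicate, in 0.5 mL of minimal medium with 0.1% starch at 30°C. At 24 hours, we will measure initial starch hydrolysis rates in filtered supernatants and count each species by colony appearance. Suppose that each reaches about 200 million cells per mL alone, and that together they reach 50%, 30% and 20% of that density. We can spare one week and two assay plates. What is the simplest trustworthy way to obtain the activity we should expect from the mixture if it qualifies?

My first thought is to weight the three monoculture activities by 0.5, 0.3 and 0.2 and add them. Would a qualifying community necessarily match that?

The enzymes could compete for substrate or cooperate, but initial rates in diluted supernatant with excess starch should be nearly additive. Filtration removes cells that would consume the products, and colony counts account for changes in abundance.

The weighting also requires each species to secrete the same amount per cell at its reduced density, and nothing here tests that. Bacillus enzyme secretion commonly responds to a population's own density and nutrient supply. A species held to a fifth of its usual density might secrete differently simply because it grew less, which we explicitly allow. I could reject a good control, or accept one in which signaling masks that effect.

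I therefore want monocultures that finish at the community densities. Diluting full-grown supernatants would just repeat the proportionality assumption, while harvesting early would change growth phase. Limiting food seems better: the shares total 50% + 30% + 20% = 100%, consistent with the species dividing one limiting resource, probably starch.

My plan is to grow each species alone at 0.01%, 0.02%, 0.03%, 0.05% and 0.1% starch for 24 hours, in triplicate alongside the mixture. That makes 3 × 5 × 3 + 3 = 48 supernatants, fitting one plate with standards and blanks and leaving the second for a repeat. I would plot activity against counted density, read off each species' activity at its density in the mixture, and add those three values without further weighting.

I expect a qualifying mixture to match that sum within replicate uncertainty. My confidence is moderate, because starch supply may itself regulate amylase, so I would treat a mismatch as grounds to withhold this control rather than as proof of signaling.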